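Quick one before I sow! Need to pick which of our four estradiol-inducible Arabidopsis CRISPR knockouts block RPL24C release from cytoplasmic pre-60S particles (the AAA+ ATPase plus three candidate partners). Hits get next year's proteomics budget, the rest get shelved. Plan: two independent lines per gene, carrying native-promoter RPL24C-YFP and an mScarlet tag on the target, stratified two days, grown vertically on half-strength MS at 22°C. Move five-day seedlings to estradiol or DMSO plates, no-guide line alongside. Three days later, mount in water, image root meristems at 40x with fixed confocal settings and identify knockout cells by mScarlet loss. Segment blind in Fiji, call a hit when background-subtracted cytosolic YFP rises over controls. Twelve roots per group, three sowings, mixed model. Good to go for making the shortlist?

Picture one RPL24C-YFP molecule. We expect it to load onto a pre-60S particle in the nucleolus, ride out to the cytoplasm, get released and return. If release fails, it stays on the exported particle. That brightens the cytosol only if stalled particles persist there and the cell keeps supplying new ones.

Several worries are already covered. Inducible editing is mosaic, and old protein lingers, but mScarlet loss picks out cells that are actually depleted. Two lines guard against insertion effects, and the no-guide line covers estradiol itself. But how bright is the cytosol to begin with? If it already holds plenty of reporter, the bound pool could grow while the total shrinks. Reasoning only makes that possible. The rest was observed experimentally with this reporter, and the evidence is thin: Arabidopsis RPL24C-YFP is already strongly cytosolic, and that signal drops when release fails. Whether supply or disposal is responsible is unknown, but either way our rule would probably shelve real hits.

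The smallest check is one slide of uninduced roots. A cytosol that rivals the nucleolus, as we should expect with RPL24C-YFP, disqualifies the reporter. A bright nucleolus over a nearly dark cytosol means that a gain would show.

So let's change to YFP-NOG1-1, a normally nucleolar factor thought to leave after RPL24C, which does accumulate outside the nucleus during a block. Once it passes that check, we shortlist on its background-subtracted cytosolic rise at day three.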